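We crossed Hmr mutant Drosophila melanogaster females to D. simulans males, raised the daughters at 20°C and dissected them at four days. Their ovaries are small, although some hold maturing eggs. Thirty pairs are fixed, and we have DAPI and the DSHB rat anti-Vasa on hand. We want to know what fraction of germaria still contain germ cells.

The natural first move is to stain with the rat monoclonal and count dark germaria as empty. Consider, however, what produces a signal. A germ cell must be present, and it must contain Vasa that the antibody binds. Thus:

Apparent occupancy = true occupancy × (1 − m),

where m is the fraction of occupied germaria missed.

This monoclonal binds melanogaster Vasa but not simulans Vasa. From the germarium through stage 3, hybrids can have only the simulans protein at detectable levels. Consequently, m may approach one, driving apparent occupancy toward zero even while older chambers shine.

To reduce m, score with an antibody that you have shown to stain germaria of both parents, setting exposure on hybrid germaria. Divide occupied germaria by all those scored, and confirm empty ones with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes.

Evidence for the delayed melanogaster expression is qualitative and limited to one cross, so estimate your own m by co-staining. It is the fraction of germaria positive with the cross-reactive antibody that the monoclonal leaves dark.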